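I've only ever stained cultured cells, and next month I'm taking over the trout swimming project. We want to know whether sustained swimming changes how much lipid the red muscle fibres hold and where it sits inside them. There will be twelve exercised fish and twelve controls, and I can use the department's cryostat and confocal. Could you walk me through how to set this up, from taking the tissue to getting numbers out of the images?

I'd use frozen transverse sections stained with BODIPY 493/503 and imaged on the confocal. Practise on spare fish first, because freezing is the main new skill. Match feeding and the interval since swimming, and use several tanks per treatment if possible, since fish sharing a tank aren't independent.

Red muscle is the dark wedge under the skin along the lateral line. Take a 5 mm block at a fixed landmark, such as below the dorsal fin, keeping a little white muscle for orientation. Blot it, mount it on cork with minimal OCT and the fibres vertical, and freeze for about 20 seconds in isopentane cooled with liquid nitrogen. Store at −80 °C, along with a piece from the other side as a backup.

Cut 10 µm sections at about −22 °C onto charged slides, going colder if fat smears. Put an exercised and a control fish on each slide. Fix immediately in 4% formaldehyde for 15 minutes, wash in PBS, and stain for 30 minutes in darkness with 1 µg/mL BODIPY plus far-red wheat germ agglutinin at about 5 µg/mL to outline the fibres. Avoid alcohols and detergents, which disturb droplets. Wash, mount in aqueous medium and image within a day. Oil Red O is an alternative for brightfield surveys, but it can fuse droplets. I wouldn't rely on it for location, since it can overweight the fibre rim in human muscle and may do so in trout.

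Use a 63x oil objective, roughly 100 nm pixels and a 1 Airy unit pinhole, with fixed settings that don't saturate your fattiest sample. Image about 50 fibres per fish, sampled systematically from coded slides, and include an unstained control.

Outline fibres with Cellpose or by hand in Fiji, then apply one threshold rule throughout. Record fibre area, lipid area fraction, and droplet number and size, separately for the outer 2 µm and the core. Exclude the fat cells between fibres, which are plentiful in trout and would also inflate a triglyceride assay. Average per fish and account for tank in the analysis. Round holes across the fibres usually mean slow freezing, so fix that before sampling the cohort.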